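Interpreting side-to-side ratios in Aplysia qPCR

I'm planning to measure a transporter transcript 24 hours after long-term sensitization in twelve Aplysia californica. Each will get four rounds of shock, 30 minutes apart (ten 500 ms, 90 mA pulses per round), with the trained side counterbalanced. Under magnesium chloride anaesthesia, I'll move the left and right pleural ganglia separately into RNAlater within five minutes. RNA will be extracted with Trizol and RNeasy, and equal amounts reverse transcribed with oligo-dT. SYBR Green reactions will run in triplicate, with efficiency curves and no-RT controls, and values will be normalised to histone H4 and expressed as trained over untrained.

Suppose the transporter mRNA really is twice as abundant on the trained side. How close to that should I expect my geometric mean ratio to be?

Imagine we get a ratio near one, with clean no-RT controls and good efficiency curves. What could those checks have missed? The obvious candidate is the denominator, since we measure the transporter's fold change divided by that of H4.

To erase a doubling, H4 would itself have to double, specifically on the trained side, a full day after training. Any body-wide response to shock or anaesthesia cancels within the animal. H4 is a well-established reference for this preparation, and we have no particular reason to expect a large one-sided change in ganglia whose neurons aren't dividing. A 10% rise would only move us from 2.0 to about 1.8. Because we load equal RNA, we can also see a serious shift directly: a doubling would bring the trained side's raw H4 Cq forward by about one cycle.

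Working further back, we might suspect dilution, because we extract whole ganglia. That would matter if the doubling were confined to the sensory cluster, but our premise is twice the abundance on that side, in the tissue we collect. Both ganglia also go through the same quick dissection and reverse transcription, so losses should add scatter without favouring either side.

We should therefore expect a geometric mean close to two. If we assume a rough standard deviation of 0.5–0.7 in the animals' log2 ratios, twelve animals give a standard error of 0.15–0.2. That puts our result between roughly 1.5 and 2.6 about 95% of the time, and the plan stands as written.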